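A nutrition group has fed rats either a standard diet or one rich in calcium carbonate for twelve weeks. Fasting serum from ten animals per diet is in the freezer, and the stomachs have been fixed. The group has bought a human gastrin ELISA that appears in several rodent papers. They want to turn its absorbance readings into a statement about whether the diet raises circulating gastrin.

Most people would read concentrations off the standard curve and compare the diets. To see what that assumes, write a simplified reading as y = rG + b, where G is true gastrin, r is the response to rat hormone relative to the human standard, and b is serum background.

If the diet multiplies gastrin by F, the observed ratio is

(rFG + b)/(rG + b) = 1 + w(F − 1), where w = rG/(rG + b).

When background dominates, w approaches zero and every effect looks like a ratio of one. Human standards and spikes never involve r, and a cross-reacting substance can dilute linearly. To learn about w, you need animals in which F is already known to be large. The procedure follows from that.

1. Obtain serum from about four rats given sustained, strong proton pump inhibition, with acid suppression verified, and four matched untreated rats.
2. Match ages and fasting times. Ice the blood immediately, separate it cold and store aliquots at −80 °C, leaving some unthawed.
3. Assay these sera in duplicate alongside spikes and serial dilutions. Take the high sera down into the normal range to see whether twofold steps remain visible there.
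4. Calculate d = mean ln(high) − mean ln(normal). The fold change is exp(d), with interval exp(d ± t√(s₁²/n₁ + s₂²/n₂)). Here s is each group's standard deviation of logs, n counts rats, and t uses Welch's degrees of freedom.
5. Require clear separation of roughly the expected size. If it is missing or badly compressed, the run is uninformative, and you should move to a radioimmunoassay validated in rats.
6. Only after a pass, compare the diets by the same formula. Count parietal cells per gland at matched sites, and use a second assay if they are depleted while gastrin looks normal.

A human kit published for mice can miss established mouse hypergastrinaemia. The evidence is limited to one kit, and the model above is only one possible explanation. Your control rats test whether the problem applies here.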